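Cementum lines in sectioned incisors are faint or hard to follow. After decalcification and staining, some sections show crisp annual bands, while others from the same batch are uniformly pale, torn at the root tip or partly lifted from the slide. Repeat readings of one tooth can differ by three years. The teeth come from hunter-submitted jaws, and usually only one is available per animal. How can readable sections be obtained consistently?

Uneven decalcification is the likeliest cause, since teeth of different sizes and ages finish at different times. Overdone teeth stain pale, while underdone ones tear and lift. Work out the method on spare teeth first.

1. Decalcify each tooth to its own endpoint. Fix in 10% neutral buffered formalin, then use at least 20 volumes of buffered formic acid, changed daily. Check by radiograph or ammonium oxalate test, then wash for several hours. EDTA is gentler but takes weeks.
2. Cut longitudinal sections near the root's midline at about 10 to 15 micrometers with a fresh blade. If the tip feels gritty, decalcify further.
3. Use charged or gelatin-coated slides, and dry them flat overnight at about 40 °C to reduce lifting.
4. Stain with fresh, filtered Giemsa or hematoxylin alongside a proven control section. A pale control implicates the stain, while a crisp one points to the tooth or its decalcification.
5. Keep several unstained slides per tooth, so you can stain longer or try toluidine blue.

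If failures cluster by hunter or check station, suspect boiling, bleach or extraction damage. Request untreated jaws and pull the teeth yourself.

Have two people read blind, ideally calibrated on known-age teeth, and assign an age class when they remain more than a year apart. Some animals simply have indistinct lines. For irreplaceable teeth, a specialist aging laboratory is the safer choice.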